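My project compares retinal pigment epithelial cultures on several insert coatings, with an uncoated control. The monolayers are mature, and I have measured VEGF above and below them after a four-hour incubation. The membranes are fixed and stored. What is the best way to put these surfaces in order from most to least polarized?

Order them using your stored membranes. Cut cross-sections and stain for bestrophin-1, a basolateral membrane protein. Divide summed fluorescence by signal area on each side, then divide the basolateral value by the apical value. Scores above one show correct polarity. Rank surfaces by their mean across donors, calling differences within donor variation a tie.

Keep VEGF as supporting evidence only. After four hours, properly polarized cells on a coating can give equal or apically biased readings, so sorting by secretion could put your uncoated control first without its cells being better polarized.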